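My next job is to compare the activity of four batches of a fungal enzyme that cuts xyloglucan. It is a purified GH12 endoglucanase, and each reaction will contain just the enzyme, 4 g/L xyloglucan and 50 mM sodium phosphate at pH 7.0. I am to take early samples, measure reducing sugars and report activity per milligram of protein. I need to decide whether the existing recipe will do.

The detail that matters is GH12, which makes this enzyme a glycoside hydrolase. It cuts the chain with water and two carboxylate residues, and has no catalytic copper.

A fungal enzyme on xyloglucan in neutral phosphate does remind me of NcAA9C. In that lytic polysaccharide monooxygenase, phosphate slows copper reduction and hastens inactivation during peroxide-driven turnover, all behind a normal initial rate. But my enzyme has no reduction step to slow, and my tubes contain neither ascorbate nor peroxide. Whether that shortened life comes from poor radical scavenging or from trace metals, the chemistry that drives it is absent here.

So this is an ordinary hydrolase assay, and initial rates answer the question I have been given. I'll run the usual enzyme and substrate blanks, convert the readings with a glucose standard curve, and take the slope over the linear early samples. Dividing by the mass of protein gives the specific activity. I'll keep the phosphate recipe and rank the four batches on those values.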